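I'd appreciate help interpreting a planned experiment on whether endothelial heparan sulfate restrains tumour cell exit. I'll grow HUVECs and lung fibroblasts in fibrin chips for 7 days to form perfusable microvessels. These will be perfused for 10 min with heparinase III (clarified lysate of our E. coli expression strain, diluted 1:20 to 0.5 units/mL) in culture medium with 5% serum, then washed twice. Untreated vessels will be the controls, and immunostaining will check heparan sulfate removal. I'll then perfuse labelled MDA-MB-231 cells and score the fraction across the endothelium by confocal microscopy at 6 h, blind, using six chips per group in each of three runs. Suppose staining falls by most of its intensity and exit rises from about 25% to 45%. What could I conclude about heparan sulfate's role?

You could conclude that the lysate removes heparan sulfate and increases tumour cell exit, but you could not attribute the increase to heparan sulfate loss. The treated vessels also receive bacterial material that could produce this result by itself.

Clarifying an E. coli lysate removes debris but leaves abundant endotoxin. As a rough estimate, a 1:20 dilution would still contain micrograms per millilitre, whereas HUVECs respond to nanograms per millilitre. Your serum supplies the LPS-binding protein and soluble CD14 that help them detect it. Ten minutes at such a dose can start signalling, and two washes will neither reverse that nor reliably clear endotoxin from the fibrin. Over the next four to six hours, the endothelium would be expected to raise E-selectin, ICAM-1 and VCAM-1 and loosen its junctions. That favours tumour cell exit during exactly the period you are scoring.

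Untreated controls share none of this exposure. The staining confirms that the enzyme worked, but neither it nor the replication separates the two explanations.

Use purified, low-endotoxin heparinase III and compare it with heat-inactivated enzyme from the same lot. If you must use lysate, include a matched empty-vector or catalytically inactive lysate, bearing in mind that both groups will then be inflamed. Check activation by staining for E-selectin or ICAM-1. If only active, clean enzyme increases exit, you will have good evidence that heparan sulfate restrains it.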